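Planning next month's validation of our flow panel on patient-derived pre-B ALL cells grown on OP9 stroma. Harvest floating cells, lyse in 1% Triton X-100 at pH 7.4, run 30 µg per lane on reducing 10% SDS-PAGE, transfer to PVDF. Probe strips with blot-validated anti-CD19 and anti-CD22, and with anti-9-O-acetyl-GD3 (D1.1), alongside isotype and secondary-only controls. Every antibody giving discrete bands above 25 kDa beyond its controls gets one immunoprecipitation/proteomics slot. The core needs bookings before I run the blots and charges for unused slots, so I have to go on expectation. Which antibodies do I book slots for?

What earns a slot is any discrete band above 25 kDa that the controls lack, whether or not it is the advertised antigen. For CD19 and CD22, I mainly need enough protein to reach the lane. Floating cells could underrepresent the leukemia tucked beneath the stroma, but they should still express both markers, and stray OP9 cells would only dilute them slightly. Triton extracts both, and blot-validated antibodies should find them near 95 and 140 kDa, even if CD22 is fainter.

My temptation is to drop D1.1, because GD3 is a lipid. Whatever escapes the detergent-resistant pellet should run near the dye front, below my cutoff. But that only tells me where the ganglioside goes. The antibody recognizes an acetylated sialic acid at the end of a disialyl chain, and similar termini can occur on glycoproteins. Pre-B ALL cells are rich in 9-O-acetylated sialoglycans, so they are a favorable place for such sharing. Reduction and SDS would leave a sugar epitope available.

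Could I lose the acetyl group first? It is sensitive to alkali and heat, so sample heating and the resolving gel may remove some. However, my lysis is nearly neutral, and there is no deliberate base treatment. I would expect partial survival, and a multivalent IgM can bind well to modest amounts of glycan concentrated on PVDF.

That leaves whether the signal would count. Heterogeneous glycosylation could give only a smear, but a few abundant carriers would dominate the image as bands. Even an unrelated protein cross-reaction would qualify, since neither the isotype nor the secondary shares D1.1's binding site. My rule is therefore easy to pass, however much of the flow signal comes from lipid.

I'll book three slots, one each for CD19, CD22 and D1.1. I am very confident of the first and fairly confident of the second. D1.1 carries the largest risk of a wasted fee, but I think qualifying bands are more likely than not.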